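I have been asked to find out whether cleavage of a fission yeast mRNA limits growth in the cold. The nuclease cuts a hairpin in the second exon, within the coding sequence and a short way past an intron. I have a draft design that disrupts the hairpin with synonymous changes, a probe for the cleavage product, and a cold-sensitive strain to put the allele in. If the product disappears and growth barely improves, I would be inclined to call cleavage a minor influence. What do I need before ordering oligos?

That intron puts a working 5′ splice site upstream of my edit. In budding yeast BDF2, a synonymous hairpin edit leaves no detectable cleavage product, yet creates a 3′ splice site that cells use. It also rescues cells lacking BDF1 in 0.6 M NaCl less than a four-codon deletion does. Whether this carries over to fission yeast isn't established, but my probe alone could not vouch for the allele.

I will inspect the edit and its flanks for new 3′ splice site motifs just after a pyrimidine-rich tract. Most importantly, I will build a small in-frame hairpin deletion too, and grow both strains together at a temperature where rescue is clear but not saturated. To look for new junctions, I can run RT-PCR from upstream of the 5′ splice site to beyond the edit and sequence the products.

Agreement would make the synonymous allele reasonable to use. A gap would flag an effect specific to one allele without telling me which. I am ordering oligos for both, and I will not call cleavage minor on the substitution alone.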